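This method is for measuring dye adsorption on oxidized biochar from supernatant absorbance. Biochar oxidized with concentrated nitric acid or harsh nitric/sulfuric acid treatment can turn the solution brown, even after water and methanol washes, and can red-shift the bands of toluidine blue and Naphthol blue black by roughly 35 nm. A shifted band of unchanged height reads low at its original maximum, overstating adsorption. For a Gaussian band 90 nm wide at half height, such a shift lowers the reading by about a third with no dye removed. Uncorrected brown background pushes the other way.

The color probably comes from breakdown of the biochar surface. The shift may reflect dye binding to released material, or leached ions or pH drift may change the dye's form or aggregation. A biochar-only blank corrects background color, but cannot undo any change in the dye's own spectrum.

To check, shake biochar in dye-free buffer under assay conditions, centrifuge, confirm the pH, and add known dye to part of the liquid, keeping the rest as the blank. Compare the blank-subtracted spectra of this mixture and a normal test supernatant with dye in buffer. The material passes if all measurable bands match in position and shape and the added dye reads correctly.

For material that passes, the usual calculation holds: percent adsorption is 100 × (ci − cf)/ci, where ci is the initial concentration and cf is the blank-corrected final concentration. For material that fails, withhold percentages and rankings. If you need its uptake, first try chromatography validated by spike recovery.

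When preparing high-temperature wood biochar for this assay, oxidize it gently with peroxide/sulfuric acid or a short nitric/sulfuric acid treatment. For the latter, cautiously mix 3 mL of 98% sulfuric acid and 1 mL of 68% nitric acid in an ice bath, add 1.0 g of biochar, and react at no more than 60 °C for at most 30 minutes.

The interference can occur with poplar biochar made at 1200 °C and treated with 68% nitric acid at 60 °C for 30 minutes, or with nitric/sulfuric acid at 60 °C for 60–90 minutes or 90 °C for 30 minutes. With other biochars, dyes or pH values, run the inexpensive check before remaking a sorbent or changing methods.

By default, oxidize gently, record full spectra, and use blank-corrected absorbance, holding back any sample with a brown tint or shifted band until it passes the check.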